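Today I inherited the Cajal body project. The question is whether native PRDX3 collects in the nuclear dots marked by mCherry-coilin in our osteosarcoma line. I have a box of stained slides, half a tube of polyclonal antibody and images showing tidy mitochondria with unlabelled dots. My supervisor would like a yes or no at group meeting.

A quick "no" could mistake hidden protein for missing protein. Neither bright mitochondria nor staining coilin would prove that PRDX3 is detectable inside those dots. The risk is poorly characterised, so I'll check.

I'll swap PRDX3's mitochondrial targeting sequence for GFP, keeping its epitopes, and repeat our exact polyclonal stain. Provided diffuse fusion stains, I'll compare dot-to-nucleoplasm ratios in both channels, subtracting background first. If the antibody follows GFP into Cajal bodies, I can say "no detectable enrichment". If it doesn't, or GFP never gets there, I'll say "undetermined".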